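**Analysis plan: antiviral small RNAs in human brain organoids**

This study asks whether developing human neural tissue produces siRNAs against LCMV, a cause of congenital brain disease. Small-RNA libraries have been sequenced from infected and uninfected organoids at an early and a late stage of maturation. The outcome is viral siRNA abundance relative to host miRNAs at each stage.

**Rationale.** A size window alone can overcount siRNAs. LCMV generates abundant 5′-end RNAs that begin with a non-templated G and appear to need little or no Dicer. Most are 20 nt long, but some reach siRNA size. RISC purification retains them, so we will separate them computationally.

**Alignment.** Reads of 18–32 nt will be mapped with STAR to a joint human and LCMV reference with intact termini. Alignment will be local and unspliced, requiring 16 or more matched bases and a mismatch fraction no greater than 0.1. Length-scaled score and match thresholds will be zero. Multimappers will be retained and counted once. Up to three soft-clipped bases will be permitted and will contribute to read length.

**Classification.** We will tabulate the commonest viral reads by coordinate, strand, length and added bases. A read will be flagged if it begins at either end of the L or S segment with a non-templated 5′ G. The script will recognize the corresponding trailing C in reverse-strand records and account for any such G already in the reference. Termini will remain unmasked because they are also rich in probable Dicer products.

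**Outcome.** Abundance will equal 1,000,000 × unflagged viral 21–23-nt reads on both strands ÷ host miRNA reads. A sensitivity analysis will add back flagged 21–23-nt reads.

**Validation.** We will require a peak near 22 nt on both strands, and otherwise report candidate siRNA-sized reads. Phasing will be assessed from strand-specific 5′ positions modulo 22, over whole segments and over the terminal 100 nt, where the signal is less diluted. We will check whether the leading register survives removal of its commonest sequence and compare Dicer-deficient material if obtainable.

**Limitations.** The filter is a precaution based on thin evidence and may exclude authentic siRNAs. Any stage difference that depends on it will be reported as uncertain.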